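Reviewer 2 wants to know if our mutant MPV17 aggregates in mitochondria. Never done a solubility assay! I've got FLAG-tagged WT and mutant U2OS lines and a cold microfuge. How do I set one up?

Extract a crude mitochondrial fraction with mild detergent, spin it, and compare how much WT and mutant MPV17 ends up in the pellet. Your microfuge is enough for the spins, but borrow a sonicator too, because membrane proteins can pellet after mild extraction without being aggregated.

Start with one 15 cm dish per line. Homogenize on ice in 1 mL of 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EGTA with protease inhibitors, using a Dounce or 27-gauge needle. Clear twice at 700 × g for 5 minutes, then collect mitochondria at 10,000 × g for 10 minutes.

In each of two tubes per line, resuspend 100 µg in 100 µL of 50 mM Tris pH 7.4, 150 mM NaCl and 1% dodecyl maltoside (DDM) with inhibitors. After 30 minutes on ice, sonicate one tube, starting with eight 5-second pulses on ice without foaming. Save 20 µL of each as input and spin the rest at 16,000 to 20,000 × g for 20 minutes at 4°C. Keep the supernatant, wash the pellet twice in extraction buffer, and dissolve it in 80 µL of 2% SDS with 8 M urea. It may be invisible, so mark where it should sit. Warm everything in sample buffer at 37°C, because boiling can itself aggregate membrane proteins.

Load equal proportions and blot for FLAG, an inner membrane protein such as TIM23 to confirm extraction, and SOD2 to reveal carryover. Report pellet signal as a share of pellet plus supernatant across three independent experiments. Pilot with WT, and if much of it pellets, use more buffer or try 1% Triton X-100. Check that expression is comparable too, since overexpression alone can cause insolubility.

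More mutant in the pellet with soluble controls supports aggregation if it survives sonication, especially in both detergents. If sonication releases it, report it as detergent-insoluble but sonication-sensitive, which could mean loose aggregates or incomplete extraction. Add FLAG and TOM20 immunofluorescence to show location, as cytosolic aggregates can pellet with crude mitochondria. If both proteins stay soluble even without sonication, you can report no detectable insoluble aggregates, with blue native PAGE as the follow-up for smaller assemblies.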